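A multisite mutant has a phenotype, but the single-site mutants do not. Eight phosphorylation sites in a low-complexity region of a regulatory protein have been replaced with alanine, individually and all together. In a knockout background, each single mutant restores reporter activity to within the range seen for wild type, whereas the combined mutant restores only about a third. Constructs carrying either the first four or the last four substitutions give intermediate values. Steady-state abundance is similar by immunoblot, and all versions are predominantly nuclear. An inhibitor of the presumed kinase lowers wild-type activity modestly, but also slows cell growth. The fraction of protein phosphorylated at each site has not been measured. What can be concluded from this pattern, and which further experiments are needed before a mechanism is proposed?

The sites contribute collectively to activity, and none is essential alone. The intermediate half mutants suggest a cumulative effect, with individual contributions too small to detect. Phosphorylation is not yet implicated, because eight alanines could themselves alter a low-complexity region's interactions. Substitutions in or beside short binding motifs can weaken binding even with the anchor residues intact, and small losses can add up. Abundance and gross localisation are unlikely explanations, and the inhibitor result could simply reflect slower growth.

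First establish whether the sites are occupied. Run wild type and the combined mutant on Phos-tag gels, with and without lambda phosphatase, then map sites by mass spectrometry, using a second protease if tryptic coverage is poor. Very low occupancy would favour an effect of the substitutions themselves.

Next, inhibit or degrade the kinase for a few hours, measuring phosphorylation and nascent reporter RNA before growth changes. Include the combined mutant, which should be insensitive if the kinase acts through these sites. An in vitro kinase assay would support direct action.

Then compare alternative nonphosphorylatable substitutions, alanines at neighbouring unmodified residues, and an aspartate or glutamate version, all at near-endogenous expression. Acidic rescue would support a role for charge, although failure says little. Scattered sets of two, four and six substitutions will distinguish number from position. If the region carries binding motifs, any replacement within their footprints, flanks included, may disturb binding. Mutate the outside sites as one set, and the inside sites separately, singly and together. Weaker binding by an unphosphorylated mutant fragment than by unphosphorylated wild type would show a direct effect.

If these implicate phosphorylation, test partner binding and chromatin recruitment to find the affected step.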